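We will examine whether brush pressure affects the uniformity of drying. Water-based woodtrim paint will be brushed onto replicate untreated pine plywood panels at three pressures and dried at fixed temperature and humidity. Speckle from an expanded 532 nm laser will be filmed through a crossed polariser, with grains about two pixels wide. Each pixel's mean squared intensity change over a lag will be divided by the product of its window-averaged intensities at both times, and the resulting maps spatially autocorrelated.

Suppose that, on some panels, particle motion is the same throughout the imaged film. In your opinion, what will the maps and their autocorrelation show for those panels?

Picture a pigment particle in your film. It jostles among its neighbours and gradually slows as water evaporates or soaks into the pine. On the panels you describe, that history is the same everywhere, although one particle may sit under a bright ridge and another at the dim edge of the beam.

Could those brightness patterns appear as mobility domains? If a patch is twice as bright, its squared intensity change rises fourfold, but so does the product of its mean intensities. Your normalisation cancels the pattern, provided the signal is unsaturated and well above camera noise. The crossed polariser also suppresses glints from brush marks.

Light reaching the wood is a separate concern, because changed path lengths and a static contribution would not divide out. In ordinary pigmented trim paint, however, light is randomised within roughly a few micrometres to ten, while a brushed coat is many tens of micrometres thick. Most detected light therefore returns from the paint itself. Strong false domains would need a translucent coat or furrows brushed nearly bare, and a covering coat should leave at most a faint imprint.

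You should see essentially flat maps with fine, random graininess from finite sampling, and their overall level should fall as drying slows the particles. The mean-subtracted spatial autocorrelation should have a narrow central peak about one speckle wide, roughly two pixels, and then drop to about zero, with no substantial shoulder along the brush marks or grain. That narrow peak is your optical resolution floor and does not represent a domain size.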